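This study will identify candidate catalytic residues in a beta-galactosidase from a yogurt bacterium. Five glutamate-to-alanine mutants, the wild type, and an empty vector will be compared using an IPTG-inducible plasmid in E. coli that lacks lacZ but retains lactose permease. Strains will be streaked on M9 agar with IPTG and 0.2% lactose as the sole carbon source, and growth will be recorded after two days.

Growth on these plates comes from hydrolyzing enough lactose to supply all of the cell's carbon. Induction can disguise a crippled enzyme when only traces of product are required, as with biotin. Here the demand is for bulk sugar, which slight residual activity is very unlikely to meet.

We will therefore score the induced plates as planned, requiring wild-type growth and no empty-vector growth. Mutants that fail on lactose but grow on glycerol will be catalytic candidates. Their proteins will be purified and checked for folding and activity.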